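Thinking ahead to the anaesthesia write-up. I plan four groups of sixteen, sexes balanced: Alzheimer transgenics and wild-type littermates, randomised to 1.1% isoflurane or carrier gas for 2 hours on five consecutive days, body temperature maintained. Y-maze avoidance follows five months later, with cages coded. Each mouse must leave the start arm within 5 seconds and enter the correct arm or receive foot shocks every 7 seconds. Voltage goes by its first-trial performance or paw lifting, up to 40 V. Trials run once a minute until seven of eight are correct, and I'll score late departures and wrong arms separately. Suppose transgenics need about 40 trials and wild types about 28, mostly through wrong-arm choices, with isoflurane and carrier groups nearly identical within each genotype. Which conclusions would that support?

I'll follow the score from the shock, through departure and arm choice, to the criterion. Voltage is set per mouse, so could transgenics receive a weaker incentive? Titrating to a response should roughly equalise aversiveness, and a shortfall big enough to add twelve trials ought to show up as late departures. The excess is mostly wrong arms, which argues against weak motivation, freezing or slow movement. Reporting voltages by group would document that.

At the last step, a lucky run can be counted as learning. With two arms, guessing gives at least seven of eight in about 3.5% of windows, so some mice will finish early. But pure guessing would take roughly 80 or more trials on average, well beyond either group, and luck would tend to shrink the gap.

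Provided the scatter supports the difference, I would conclude that the transgenics acquire this discriminated avoidance task more slowly, needing about 40% more trials, mainly through choice errors. Isoflurane produced no detectable lasting harm or benefit in either genotype at five months, and no evident worsening of the transgenic deficit. I would give confidence intervals for that null result, which leaves small or earlier transient effects open.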